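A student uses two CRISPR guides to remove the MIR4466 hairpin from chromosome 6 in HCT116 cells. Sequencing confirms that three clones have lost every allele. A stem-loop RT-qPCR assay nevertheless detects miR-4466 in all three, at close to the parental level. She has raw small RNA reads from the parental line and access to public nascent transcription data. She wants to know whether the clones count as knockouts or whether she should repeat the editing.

Signal can outlast a correct deletion because the assay detects a sequence wherever it was made. Older human assemblies omit most ribosomal DNA (rDNA), so its products could be assigned to chance matches elsewhere. A sequence of length L has about 2G/4^L such matches in G bases, or 0.09 for a human 18-mer. Both miR-4466 and miR-1275 match transcribed rDNA as well as chromosome 6. Further editing would leave those hundreds of repeats intact, so proceed as follows.

1. Search a telomere-to-telomere assembly with the mature sequence. This is the essential step, and a hairpin query can fail because its flanks may belong to the wrong locus.
2. Realign the raw reads, keeping multimappers and disabling rDNA filters. Quantify against one complete rDNA unit (about 45 kilobases, including the intergenic spacer), the annotated locus and housekeeping controls. The rDNA count pools many copies.
3. Compare strand-specific PRO-cap starts and PRO-seq 3′ ends with the RNA's boundaries. Reads extending past the shared sequence distinguish the loci.
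4. In the transcribed spacer, where miR-4466 matches, ribosomal precursor transcription swamps run-on signal. Use NET-seq prepared with α-amanitin and rRNA depletion, seeking reproducible peaks about 50 nucleotides wide with predicted hairpins. Confirm their boundaries in another cell type.
5. Remeasure mature RNA in clones and parental cells, with a synthetic RNA pool lacking the target as the blank. This comparison carries the most weight, since transcription alone cannot show which locus supplies the mature product.
6. Estimate the surviving fraction as mature output from other sources divided by total mature output. Copy number cannot supply this figure, because many repeats are silent.

Clones with signal clearly above the blank cannot be called negative, although that does not prove a ribosomal origin. Findings differ among laboratories, and the fate of miR-4466 after deletion is unsettled, so test each line you use.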